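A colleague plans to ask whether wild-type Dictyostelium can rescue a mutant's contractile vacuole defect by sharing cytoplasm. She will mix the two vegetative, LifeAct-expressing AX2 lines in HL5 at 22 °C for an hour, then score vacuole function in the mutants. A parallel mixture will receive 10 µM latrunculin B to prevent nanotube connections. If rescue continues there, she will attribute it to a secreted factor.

Nanotubes in these amoebae become more than ten times as common under 10 µM latrunculin B. Those tubes also appear to pass material, so continued rescue would not point to secretion.

She should substitute 50 µM cytochalasin D, under which tubes are undetectable. Beforehand, she should count tubes by live brightfield imaging in DMSO-matched mixtures given vehicle, either drug, or both. The double treatment is most informative, since untreated counts are already near zero. She should then wash out the drugs and check shape and movement in each line. Mutant-only dishes will show whether the drug itself changes vacuole function. Lost rescue would not by itself implicate tubes, because cytochalasin can also disturb engulfment and motility.

Can she count on the substitute working? Not in advance. Tube suppression is known for this background, but her mutant could differ, and the dose's harmlessness is unproven.

She should proceed if tubes persist under latrunculin, both cytochalasin treatments clear them, and both lines recover. If clearance or recovery fails, she should choose another dose or inhibitor.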